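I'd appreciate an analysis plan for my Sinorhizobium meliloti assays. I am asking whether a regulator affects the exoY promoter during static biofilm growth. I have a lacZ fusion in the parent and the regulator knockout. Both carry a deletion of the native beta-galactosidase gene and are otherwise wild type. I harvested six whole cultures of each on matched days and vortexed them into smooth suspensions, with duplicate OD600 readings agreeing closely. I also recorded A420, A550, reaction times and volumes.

Compare the knockout directly with its parent, using the cultures you have already measured.

Extra strains become necessary when someone has removed a matrix biosynthesis gene to stop clumping. That can change a regulator's effect on the pathway's promoter, so the result has to be checked in cells that still make matrix. Your shared deletion only removes background enzyme activity. Both strains retain their polysaccharide genes and disperse well, so you already have the relevant pair and a usable measure of cell density.

1. Convert each reading to Miller units: 1000 × (A420 − 1.75 × A550) / (reaction minutes × milliliters assayed × OD600).
2. Average any technical duplicates, leaving one value per independent culture.
3. Compare log activities between genotypes, including day as a blocking factor if you harvested on several days.
4. Back-transform the estimate and its confidence interval to obtain the fold change. Give the difference in Miller units too, since a large ratio can hide a tiny change at a weak promoter.

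You can report this as the regulator's effect on promoter activity under your static growth conditions.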